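# Comparing mitochondrial ROS when genotypes differ in pyroptosis

## Equal readings can mislead

Six hours after *Burkholderia cenocepacia* infection, wild-type and gasdermin D (GSDMD)-deficient mouse macrophages give comparable whole-well MitoSOX readings for mitochondrial reactive oxygen species (ROS). However, wild-type cells lyse more than GSDMD or caspase-11 knockouts. Glycine brings their lysis down to about the knockout level, and both knockouts then read lower than wild type. Equal readings under unequal lysis therefore do not establish GSDMD independence.

## Run MitoSOX with and without glycine

1. Prepare each genotype uninfected and infected, both with and without glycine.
2. Add 5 mM glycine one hour before infection and maintain it throughout.
3. Infect at ten bacteria per cell. At six hours, sample supernatants for lactate dehydrogenase (LDH). Percent release is 100 × (sample − uninfected)/(fully lysed − uninfected).
4. Load 2 µM MitoSOX in imaging solution for 30 minutes at 37°C in 5% CO₂. Wash with PBS and read in imaging solution at 510/580 nm.
5. Express signals relative to untreated cells, and analyze by two-way ANOVA with Holm's adjustment.

## What a difference under glycine means

Lysis may hide a higher wild-type signal, but this explanation has not been shown. Glycine could instead create some of the difference by keeping damaged cells intact and prolonging their ROS production. It is thought to leave GSDMD pores active, and protected wild-type cells retain more cleaved caspases. It also lowers release of some cytokines even without GSDMD. Report a GSDMD-dependent difference under glycine, without assuming that it applies to unprotected cells.

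The approach works in mouse bone marrow-derived macrophages under these infection conditions. It is not established for LPS transfection, nigericin or human cells.

## Decide whether your assay needs glycine

Measure LDH, MitoSOX and cell counts across the conditions above. If lysis is negligible, skip glycine. If glycine equalizes LDH and counts without shifting uninfected fluorescence, use it and report both conditions. If LDH stays unequal, first try earlier readings or weaker stimulation. If counts stay unequal or uninfected fluorescence shifts, confirm by per-cell imaging.

If you cannot run this check, measure MitoSOX with and without glycine and report both.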